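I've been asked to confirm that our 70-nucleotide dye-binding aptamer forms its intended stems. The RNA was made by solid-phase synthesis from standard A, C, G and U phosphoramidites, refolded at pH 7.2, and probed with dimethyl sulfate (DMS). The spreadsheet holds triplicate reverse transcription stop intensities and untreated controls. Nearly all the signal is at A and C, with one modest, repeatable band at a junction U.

Does that U need following up? In RNA from cells, I would suspect pseudouridine and check by CMCT carbodiimide mapping, since reports linking it to DMS stops are mixed. But this strand was assembled from standard phosphoramidites, so the residue is ordinary uridine and I can skip that assay.

I'll subtract background, normalize, and restrain the fold with A and C, entering G and U as missing. Then I'll compare the predicted stems with the design. The junction band stays on the plot, noted as a possible effect of its surroundings.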